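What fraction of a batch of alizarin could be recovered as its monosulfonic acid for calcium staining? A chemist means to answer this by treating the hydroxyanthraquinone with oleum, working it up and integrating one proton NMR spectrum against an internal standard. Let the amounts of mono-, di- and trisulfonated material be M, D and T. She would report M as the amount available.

Each molecule that sheds its extra groups adds one molecule of monosulfonic acid, so the available amount could approach M + D + T. Emodin's oleum crude undergoes this conversion within about three hours in acetonitrile/hexane at room temperature. Alizarin is not established to do so, but if it does, M undercounts.

She should therefore measure one fresh portion, stir an equal portion under those conditions, evaporate it entirely without heat, and remeasure against the standard. If M grows as D and T fall, she should stir the batch. If nothing changes, she should report M.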